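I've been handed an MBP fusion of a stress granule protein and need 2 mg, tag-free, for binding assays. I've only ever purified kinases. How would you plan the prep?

I'd keep the MBP on until late, work in high salt, and remove RNA early. Unlike most kinases, these proteins tend to be lost to phase separation, proteolysis and nucleic acid binding. Check the construct's protease site first; I'm assuming TEV and a His tag on the MBP.

Grow 2 to 4 L of Rosetta or similar, inducing at OD 0.6 with 0.3 mM IPTG overnight at 18 °C. Aim for 15 to 20 mg of fusion, since MBP contributes 42 kDa and you may lose half the rest. Lyse in 50 mM HEPES pH 7.5, 1 M NaCl, 5% glycerol and 1 mM TCEP with protease inhibitors. Bind to nickel, wash extensively with 25 mM imidazole, and elute with 300 mM. Without a His tag, use amylose at 500 mM NaCl and elute with 10 mM maltose.

Look for an A260/A280 near 0.6. Above about 0.8, treat with Benzonase and magnesium at 150 mM salt, then run a heparin column, which also removes many truncations. Avoid RNase A if your assays involve RNA.

Before committing the batch, cleave 50 µL samples at 10 to 20 µM in 150, 300 and 500 mM NaCl, both cold and at room temperature, using 1:30 TEV by mass. Include 150 mM NaCl with 250 and 500 mM arginine at pH 7.5, since some condensates resist salt but dissolve in arginine. Spin and compare supernatant and pellet on a gel, checking that cleavage is complete. Cold often promotes condensation, so a cloudy tube may clear on warming. Scale up the best condition, dialyse out the imidazole, remove MBP and His-tagged TEV on nickel, and finish with gel filtration. If there is no His tag, separate them on heparin, since maltose-loaded MBP rebinds amylose poorly. If you need arginine, keep it in throughout and check that the column still binds.

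Concentrate only as far as you need, in short spins with mixing, and flash freeze single-use aliquots in high salt, or arginine if that worked better. Spin each after thawing and remeasure the concentration. Match any residual arginine across your assays, as it can weaken binding. If the free protein clouds, try arginine within the hour, because condensates get harder to dissolve as they age. If it still won't stay soluble, store the fusion and cleave just before each assay, with an MBP plus TEV control.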